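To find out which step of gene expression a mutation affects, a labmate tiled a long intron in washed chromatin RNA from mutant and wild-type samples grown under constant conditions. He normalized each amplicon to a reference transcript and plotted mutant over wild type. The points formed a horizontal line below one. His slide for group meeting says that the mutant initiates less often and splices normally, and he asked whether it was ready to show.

The claim about splicing is premature. Washing may leave excised lariats on chromatin. If they are slowly degraded from the 5' end, their 3'-heavy signal can balance the 5'-heavy nascent signal, and faster splicing then lowers everything evenly. Support for this retention is limited and indirect, and cancellation is improbable in typical long mammalian introns, so he should test it at his gene.

He should run the same amplicons on total RNA, ideally from the same harvest, and begin with the calibrated wild-type profile. A downward profile means that lariats are degraded faster than polymerase travels, in which case a mutant/wild-type ratio climbing toward the 3' end indicates slower splicing. With an upward profile, the climb suggests faster splicing. Either reading assumes that lariat degradation is unchanged.

Next he should jointly fit both sets of ratios using S(x) = F × [(L − x)/v + 1/ks + f × x/kd], for position x, intron length L, initiation rate F, independently constrained elongation speed v, processing rate ks and degradation speed kd. The lariat fraction f is 1 in total RNA and takes one fitted value in chromatin for both genotypes. Flat ratios in both fractions would support his slide.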